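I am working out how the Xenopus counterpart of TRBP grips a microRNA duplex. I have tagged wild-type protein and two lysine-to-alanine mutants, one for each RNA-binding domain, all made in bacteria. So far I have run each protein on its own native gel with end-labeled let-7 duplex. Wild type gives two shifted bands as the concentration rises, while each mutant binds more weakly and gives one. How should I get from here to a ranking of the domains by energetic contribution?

Measure the size of each complex at several protein concentrations before you rank anything. In proteins of this kind, knocking out one domain can yield a bigger, slower complex despite weaker binding. Your single mutant bands could therefore be multimers, and their Kd values would mix lost RNA contacts with altered assembly. Domains left without RNA may stick to one another, though that explanation is unproven.

1. Repeat the titrations side by side, from subnanomolar to micromolar protein with trace duplex. Include low and high wild-type concentrations on every gel to mark both complexes. Separate gels can easily hide a slower mutant band.

2. Run gel filtration on each protein with RNA at three or more concentrations covering its binding transition, and immunoblot the fractions. This step matters most, because gel mobility also reflects charge and shape. A peak that holds its position suggests a defined complex, while one that moves toward higher mass suggests multimerization.

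3. Inject the duplex alone, since rodlike RNA elutes earlier than a globular protein of equal mass. Inject each protein alone to learn whether it assembles without RNA. Your subunit counts will be rough, so resolve doubtful ones by light scattering.

4. Challenge preformed complexes with increasing unlabeled duplex. Conversion to a faster complex suggests that extra protein is moving onto the competitor. Direct release of free probe fits either a 1:1 complex or a stable oligomer.

5. Use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only for complexes of the same stoichiometry. For the rest, report apparent Kd and size together. Multimers can tighten apparent binding through avidity or weaken it by tying up protein, so the direction of the error is unknown. Check your ranking with isolated domains or deletions shown to be monomeric.

Keep the preparations and buffer consistent throughout. Either may affect assembly, and even related proteins can respond differently to equivalent mutations.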